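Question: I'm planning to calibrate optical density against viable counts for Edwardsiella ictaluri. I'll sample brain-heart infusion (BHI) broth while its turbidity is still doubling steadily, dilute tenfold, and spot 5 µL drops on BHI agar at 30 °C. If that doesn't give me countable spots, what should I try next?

Best answer: Most people would suspect a dying culture, but one that keeps doubling has plenty of live cells. Look instead at what counting does to them: it takes cells from a crowd and makes each grow alone. A dense population can clear an inhibitor that overwhelms an individual, so dilution removes protection as well as numbers.

Here the inhibitor is probably peroxide, formed in the medium by autoclaving or light. Your stronger drops could grow while the weaker ones stay blank, and the calibration would assign too few cells to each density.

This organism can give patches on ordinary BHI agar, and bovine liver catalase brings back separate colonies, so try that first. Cool the autoclaved agar to 45–50 °C, add fresh, filter-sterilized enzyme to 100 U/mL, and store the plates cold and dark. Since this rests on one strain, spot one series with and without it. Unless both give matching, distinct colonies, supplement every counting plate, and use catalase agar as the standard for any selective medium you adopt later.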